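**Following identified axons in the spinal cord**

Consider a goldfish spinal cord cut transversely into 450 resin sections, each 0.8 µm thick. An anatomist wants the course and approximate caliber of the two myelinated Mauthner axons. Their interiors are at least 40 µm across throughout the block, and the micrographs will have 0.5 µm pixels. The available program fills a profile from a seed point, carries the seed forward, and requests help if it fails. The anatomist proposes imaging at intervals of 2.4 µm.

The choice of interval depends first on the size of the targets. When interiors are smaller than about 4 µm, minor changes in position, outline or alignment can leave a carried seed outside the axon. Omitting sections then increases total corrections despite shortening the stack, and the full series should be traced.

Here the targets are at least ten times that size and span 80 pixels or more. A central seed has a broad expanse of axoplasm around it, so the cause of the extra corrections is absent. The proposed interval is reasonable, and the work proceeds in the ordinary way.

1. Photograph every third section, giving 150 images. Record the original section numbers so that each image retains its correct depth.
2. Keep the images in grayscale. Conversion to black and white can create breaks in the sheath through which a fill escapes.
3. Align the series, and page through it to confirm that the cord does not jump between frames.
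4. Place a seed near the middle of each Mauthner axon in the first image, and confirm that the fill reaches the inner edge of the myelin.
5. Propagate both axons through the stack. If a fold or staining defect stops the program, reposition the seed or outline that profile by hand.
6. Record the center and inner area of every profile. Join the centers at 2.4 µm depth intervals to obtain the course, and calculate caliber as d = 2√(area/π).
7. Look for errors that raised no request for help. Inspect each path for sudden displacements, and examine abrupt area changes as percentages of that axon's mean. Confirm that neither trace has entered a pale space between neighboring sheaths.

This yields the required measurements with one third of the photography. If the project later extends to the fine axons nearby, their spacing must be decided afresh.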